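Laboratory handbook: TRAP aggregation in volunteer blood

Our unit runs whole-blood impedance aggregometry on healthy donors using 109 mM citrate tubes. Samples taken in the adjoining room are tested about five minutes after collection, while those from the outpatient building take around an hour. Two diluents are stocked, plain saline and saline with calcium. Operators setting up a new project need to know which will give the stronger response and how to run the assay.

1. Establish the project's real draw-to-test interval and hold it constant, because it determines which diluent performs better.

2. For five-minute samples, choose plain 154 mM NaCl. Although replacing calcium bound by citrate sounds helpful, doing so this early gives a TRAP response some 30% short of its rested value. Saline already delivers its whole response and appears stronger.

3. For samples aged 30–120 minutes, choose 154 mM NaCl with 3 mM CaCl₂, because calcium enhances aggregation after resting. Prefer this window for routine projects.

4. Warm the diluent, combine 300 µL with 300 µL of blood, and incubate at 37 °C for three minutes. Add 20 µL of 1 mM TRAP-6 and measure the six-minute area.

5. Confirm the selection locally, as evidence is sparse and the crossover time unknown. Run several donors in both diluents at your interval and at 30 minutes, and obtain mean paired differences with confidence intervals.

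6. Note every delay and use only cutoffs validated for your conditions, since the two routes are not interchangeable.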